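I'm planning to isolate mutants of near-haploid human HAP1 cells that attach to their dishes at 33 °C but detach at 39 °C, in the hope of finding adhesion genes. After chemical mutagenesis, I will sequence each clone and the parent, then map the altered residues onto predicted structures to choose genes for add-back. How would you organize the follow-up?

Mutagenesis scatters substitutions, premature stops and splice defects through the genome, and in a haploid cell one hit can eliminate a gene. Your screen then collects any clone that holds on when cool and lets go when warm, whether its protein is fragile or absent. Mapping residues onto structures examines only the first possibility.

The second is real in mouse FM3A cells, where losing DIAPH3 makes division temperature-sensitive. That finding does not establish it for human adhesion, but allowing for it costs only some extra constructs.

Carry forward both truncating and missense variants that are new and leave no normal copy. Pick genes broadly related to adhesion, even if their HAP1 knockouts look fine at 37 °C. Measure attachment with wild-type cDNA and empty vector at each temperature.

When a truncated gene rescues, compare clone and parent at 33 °C by blotting with an antibody upstream of the truncation, since a leftover fragment could be heat-labile. Then make a fresh parental knockout at 33 °C. Accept loss as sufficient if those cells detach on warming and cDNA prevents it.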